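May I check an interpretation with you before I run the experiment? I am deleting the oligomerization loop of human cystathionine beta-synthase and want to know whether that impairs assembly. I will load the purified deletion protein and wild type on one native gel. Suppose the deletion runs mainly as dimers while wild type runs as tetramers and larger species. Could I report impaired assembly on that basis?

Compare the two proteins in adjacent lanes at equal concentration and in the same buffer, and read a clear shift toward dimers as impaired assembly. Native gels do detect the defect in these loop deletions.

The misleading case is a normal pattern used to predict filaments. CBS P422L can migrate like wild type and still show only dimers and sporadic tetramers on cryo-EM grids without ligand. Anyone planning helical reconstruction from such a gel needs matched micrographs of variant and wild type first. Your argument would rest on a visible loss of larger species, so you would be inferring nothing from a normal result.

Use the routine controls. Confirm by SDS-PAGE that both proteins are intact and similarly pure, include native markers, and check for material trapped in the wells. Repeat with an independent preparation, and quantify the dimer band as a fraction of the total signal in each lane.

If the pattern is the one you describe, report that deleting the loop impairs assembly beyond the dimer, with the gel as your evidence.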